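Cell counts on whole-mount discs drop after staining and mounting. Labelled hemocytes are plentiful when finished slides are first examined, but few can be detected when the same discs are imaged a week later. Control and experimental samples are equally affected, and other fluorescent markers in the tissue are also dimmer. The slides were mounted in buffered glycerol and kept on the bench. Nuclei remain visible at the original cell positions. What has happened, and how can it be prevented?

The fluorescence has most likely faded during storage. Nuclei at the original positions indicate that the cells are still there, and the dimming of other markers points to a slide-wide problem. The likely causes, in order, are these:

1. Light and room temperature have degraded the fluorophores in a mountant without antifade. Use a commercial antifade medium or 80 to 90% glycerol with 0.5% n-propyl gallate, and store slides in the dark at 4°C.
2. Antibodies have gradually dissociated in the liquid mountant. Post-fix stained discs in 4% formaldehyde for 10 to 15 minutes, then wash and mount.
3. The mountant's pH has fallen, which particularly dims GFP and fluorescein. Make it fresh, buffer it at pH 8 to 8.5 and seal the coverslip.

To distinguish these, keep sister slides on the bench, in the dark at room temperature and in the dark at 4°C, then image them at identical settings after a week. Protection by darkness alone implicates light, while diffuse background suggests dissociating label. If only previously imaged areas are dim, reduce the illumination.

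For the next experiment, image within a day or two, with the same delay for all groups. Use the original images for counts, since fading can bias comparisons even when both groups are affected. Irreplaceable discs can sometimes be recovered by floating off the coverslip in PBS and restaining.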